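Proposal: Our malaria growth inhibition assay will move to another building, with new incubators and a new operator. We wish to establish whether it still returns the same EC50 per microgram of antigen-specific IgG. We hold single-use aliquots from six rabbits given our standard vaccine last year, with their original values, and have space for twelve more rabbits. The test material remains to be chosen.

Review: Stored material from one batch of animals gives me pause, since repeating a measurement on one batch conceals how much another would differ. Rabbit cohorts given an identical vaccine can differ two- to threefold in antibody potency, which is why ranking vaccines requires a freshly immunized comparator.

For that shift to mislead, however, different cohorts must stand on the two sides of the comparison. Your question concerns the assay, so each rabbit's IgG can be compared with itself.

Use the archive, and immunize nothing. Titrate all six samples in the new building, fit one EC50 per animal, and report the geometric mean of the new-to-original ratios with its confidence interval. A ratio clearly away from one would suggest measurement drift or storage damage.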